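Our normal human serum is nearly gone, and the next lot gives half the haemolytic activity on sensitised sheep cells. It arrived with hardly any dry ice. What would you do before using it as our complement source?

I'd ask for a replacement now, with photographs of the packaging, and hold this lot back while retesting it. Warming in transit is the likeliest explanation, especially if the serum had softened or thawed. If it was still frozen solid, ordinary lot variation is more likely, and twofold differences can occur.

Thaw an untouched aliquot of each lot quickly, move them straight to ice, and run twofold dilutions on the same sensitised cells in buffer containing calcium and magnesium. Incubate for 30 to 60 minutes at 37°C, with buffer-only, water-lysis and heat-inactivated (56°C, 30 minutes) controls. Compare CH50 values, since a single dilution can mislead. If the gap disappears, the first assay was at fault. If it persists, ask for the supplier's release titre: a normal value points to shipping damage.

If the serum stayed frozen and is simply weaker, I'd use it at a concentration matched for haemolytic activity, after comparing both lots in your actual experiment. Include serum-only controls, because extra serum can add toxicity. If it thawed, I'd replace it, as components decay unevenly and adding more may not restore equivalent activity.

Save your remaining old serum for that comparison, and avoid changing lots within an experiment. Once a lot passes, reserve enough for the study and store single-use aliquots at −80°C.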